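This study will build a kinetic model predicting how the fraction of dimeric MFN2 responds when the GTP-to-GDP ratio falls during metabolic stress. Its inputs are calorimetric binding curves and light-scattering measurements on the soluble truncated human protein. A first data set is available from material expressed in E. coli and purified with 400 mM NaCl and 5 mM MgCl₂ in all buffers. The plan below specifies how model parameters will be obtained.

The presence of magnesium at moderate salt throughout purification determines whether these inputs are usable. MFN2 made this way retains nucleotide from its host and is predominantly dimeric before anything is added. A model assuming empty starting monomers would mistake that for ligand-independent assembly and underestimate the response to GTP. The existing data will therefore be excluded from fitting.

**Replacement material.** Magnesium will be absent from lysis and Ni-NTA buffers, which will contain 1 M NaCl, and from overnight dialysis at 800 mM NaCl. Both changes will be applied because neither has been evaluated alone. Gel filtration will then introduce 150 mM KCl and 5 mM MgCl₂ in 20 mM HEPES, pH 7.5.

**Acceptance criteria.** Denatured samples must lack GDP and GTP by ion-pair reversed-phase HPLC at 254 nm. Untreated protein must measure approximately 50 kDa, dimerize with GTP and remain monomeric with GDP. Fitted stoichiometry will not serve as an occupancy test.

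**Fitting.** Parameters will come only from new measurements on accepted batches, and predictions will be reported as applying to the soluble truncation.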